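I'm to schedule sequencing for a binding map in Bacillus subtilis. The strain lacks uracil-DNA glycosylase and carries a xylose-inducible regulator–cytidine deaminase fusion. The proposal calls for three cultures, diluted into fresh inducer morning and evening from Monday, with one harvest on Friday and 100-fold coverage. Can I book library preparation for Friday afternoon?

Most people would worry about repair erasing the uracils, but the glycosylase deletion removes the main route.

I'm more concerned about four days of competition before anyone looks. Propagation favours whichever cells escape a handicap. Yeast struggling on two halves of an essential gene can regain the whole protein overnight without selection, probably because faster-growing recombinants spread.

Here the escapees would be cells with few harmful edits. All three replicates could lose signal together, and I'd pay for a map missing real sites.

In Pseudomonas, editing can turn downward after roughly 24 hours despite fresh inducer, probably through such outgrowth. I can only suspect it in Bacillus, so the booking must wait for a measured optimum. I'll dilute just fivefold every 12 hours, freeze a pellet each time, and Sanger-sequence strong and weak known targets. Then I'll book libraries for the three pellets from the best time, with matching controls.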